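Read hastily, a light-scattering trace without particles says that a vaccine antigen fused to an assembling peptide has failed. Yet that construct may induce far more antibody than the unfused antigen, possibly by assembling weakly in tissue. An entry test based on the typical success can exclude less obvious ones.

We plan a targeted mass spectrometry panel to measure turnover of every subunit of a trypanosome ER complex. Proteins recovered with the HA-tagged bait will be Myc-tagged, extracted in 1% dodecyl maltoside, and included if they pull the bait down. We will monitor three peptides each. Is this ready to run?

Admission again rests on one behaviour, so members lacking it would never be studied.

- The particle requirement corresponds to the reverse pull-down.
- The discarded vaccine corresponds to a subunit whose turnover goes unmeasured.

Revise the rule first. True subunits sometimes precipitate in only one direction, for unproven reasons. Not every lab sees this, so check your rejects.

Let native co-migration lead, with an untagged lane because anti-HA can mimic a large complex. Include proteins that reproducibly travel with the bait and specifically precipitate either way. Detergent can also detach a lone subunit, so when a native band is missing, try progressively less before changing the tag, dropping the protein or labelling it an associate.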